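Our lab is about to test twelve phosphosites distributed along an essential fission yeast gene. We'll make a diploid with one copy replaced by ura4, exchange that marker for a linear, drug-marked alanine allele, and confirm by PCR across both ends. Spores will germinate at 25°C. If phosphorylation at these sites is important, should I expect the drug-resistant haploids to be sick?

They might be, but they could also look healthy. You are introducing distant changes alongside a surviving normal gene, and tracking them only by a marker. In budding yeast, that arrangement can yield alleles with some changes missing, probably because the normal gene templates recombination or repair. I suspect the same risk in your diploid, though I can't say how often it would occur. Regaining a crucial site would improve growth and make the phosphorylation seem irrelevant.

Marker exchange and end PCR can't establish that all twelve mutations remain. Sequence the whole gene from haploids of several independent transformants, which should show whether any are lost, and interpret growth only for the sites confirmed. For persistent reversion, budding yeast workers use a centromeric plasmid. Those vectors don't behave as centromeric in your organism, so try a fission yeast replicating plasmid in deletion haploids, with a matched wild-type control, and sequence the allele again.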